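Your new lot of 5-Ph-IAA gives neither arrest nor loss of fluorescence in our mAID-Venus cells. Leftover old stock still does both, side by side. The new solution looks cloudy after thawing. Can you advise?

Most likely the 5-Ph-IAA has come out of solution, so your cells are getting much less than the intended dose. The stock should be clear, and your side-by-side comparison shows that the cells and degradation machinery are fine. Please set the cloudy stock aside from real experiments.

The usual cause is the solvent or concentration. The compound dissolves well in DMSO but poorly in plain water, and DMSO that has absorbed moisture can let it precipitate on freezing. Warm a tightly capped aliquot to 37 °C for five to ten minutes, vortex, and sonicate briefly if needed. If it clears and works again, you have your answer. Don't filter it, as that removes the undissolved compound.

If you have powder left, make a fresh 10 mM stock in newly opened anhydrous DMSO, about 2.5 mg/mL for the free acid. Check the label and calculation as you go, in case the vial size or chemical form differs from your previous order. Dilute to 1 mM in DMSO, then add 1:1,000 to warm medium and mix immediately for 1 µM. Store single-use aliquots at -20 °C, protected from light.

To settle it in an afternoon, compare the old stock, the warmed new stock and the fresh preparation at 0.1, 1 and 10 µM, alongside matched DMSO controls. Read Venus after two to four hours, or whenever you normally see full loss, as there is no need to wait for arrest. If only the fresh preparation works, the first solution was at fault. Activity only at higher doses suggests too little active compound.

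If the fresh preparation won't dissolve, or is clear but still weak or inactive, suspect the lot itself. Keep the vial and request a replacement from a different lot, including the lot number, solvent, concentration, storage history, a photograph and your comparison data. Meanwhile, aliquot the remaining old stock for essential experiments and for checking the replacement.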